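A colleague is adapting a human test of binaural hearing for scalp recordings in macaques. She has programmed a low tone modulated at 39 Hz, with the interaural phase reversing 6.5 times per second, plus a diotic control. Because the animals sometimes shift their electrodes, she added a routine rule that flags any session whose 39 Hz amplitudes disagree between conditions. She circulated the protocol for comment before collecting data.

The most useful change is to pilot modulation at 78 Hz. A response that follows 6.5 reversals per second also contains multiples of that rate, including 39 Hz. These harmonics should be much weaker near 80 Hz, making the envelope response there a safer quality check.

With envelope amplitude A, harmonic amplitude H and relative phase φ, the recorded amplitude is sqrt(A² + H² + 2AH cos φ). Even a small harmonic moves it by roughly H cos φ, so her rule could flag perfectly good sessions. In humans, expect a modest rise near 40 Hz, despite the suppression that single phase changes can cause. That evidence is narrow, the harmonic explanation has not been tested directly, and macaques may differ.

Her pilot should therefore interleave controls with equally large phase jumps that are identical in both ears. She should average complex spectra over whole switching cycles, confirm a clear 78 Hz response, and inspect 71.5 and 84.5 Hz. If peaks there rival any condition difference at 78 Hz, she should flag sessions by nonharmonic noise and rejected epochs instead.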